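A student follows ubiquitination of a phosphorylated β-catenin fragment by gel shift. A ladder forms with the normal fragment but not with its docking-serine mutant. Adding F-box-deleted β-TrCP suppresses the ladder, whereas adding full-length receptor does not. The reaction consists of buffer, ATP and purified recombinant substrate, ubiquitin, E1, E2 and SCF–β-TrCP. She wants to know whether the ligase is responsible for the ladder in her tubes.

Accept the ordinary reading that the ligase makes the ladder. The justification follows from how the signal arises.

Write the motif-dependent signal as S = L + P, where L comes through the ligase and P through other partners of the motif. Mutation destroys the site and removes both terms. A truncated receptor covers the site and can also remove both. In cells or lysate, their agreement therefore cannot show that L exceeds zero. Separating the terms there takes knockout of both paralogs with add-back, comparing wild type with mutant, because knockdown can leave much of L standing. Cellular findings on that issue are limited and mixed, so any later claim about cells needs checking in those cells.

Here, every protein in the tube is purified and known, and β-TrCP is the only one that recognizes the motif. Thus P = 0 and S = L. Blocking the site can only be blocking ligase recruitment.

She should quantify the modified fraction in each lane as usual and report that ubiquitination in this reaction depends on SCF–β-TrCP.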